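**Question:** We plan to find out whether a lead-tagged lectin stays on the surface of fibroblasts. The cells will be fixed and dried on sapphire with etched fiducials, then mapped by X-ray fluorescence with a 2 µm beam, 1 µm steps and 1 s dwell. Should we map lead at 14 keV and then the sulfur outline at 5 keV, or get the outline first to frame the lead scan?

**Best answer:** Most people would worry about drift during the energy change, but your fiducials cover that. I'd look instead at your reliance on two images taken in succession. If making the first alters the specimen, the second shows a different shape, and aligning marks on the support won't restore it.

Here the risky exposure is at 5 keV, where even fixed, dried cells can shrink, probably because the dose is roughly ten times that at 15 keV for equal fluence. Start there, and surface lead could be carried inside the boundary you have just recorded. You would report uptake that never occurred.

So map lead first, saving full spectra, and sulfur last, at the shortest dwell that gives a clear edge. Find that dwell on spare cells. Other labs' results are mixed, so check for shrinkage yourself by photographing each cell before and after. Once the maps are registered, compare the sulfur edge with zinc from the first scan. If they disagree by more than about 2 µm, lower the dose or take the outline from the zinc or the initial photograph.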